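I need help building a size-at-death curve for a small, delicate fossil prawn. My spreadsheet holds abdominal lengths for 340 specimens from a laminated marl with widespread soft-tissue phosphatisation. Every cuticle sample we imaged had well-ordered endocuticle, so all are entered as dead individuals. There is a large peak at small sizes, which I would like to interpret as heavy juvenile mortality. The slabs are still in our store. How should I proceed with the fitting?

Laminated endocuticle is commonly read as the mark of a carcass, but that reading comes from thick-shelled lobsters, and thin-shelled prawns can shed cuticle with its fine inner laminae intact. Your entries therefore do not yet qualify even as probable deaths. One prawn leaves many skins while growing, so the juvenile peak could partly record animals that survived. Return to the slabs before fitting.

1. Determine, bed by bed, whether muscle is routinely preserved in comparable prawns. Check small individuals separately. If they seldom preserve it, you cannot call them moults simply for being empty.

2. Go over each body for muscle in ordinary light and at 365 nm. Ultraviolet brings out almost transparent skins, but it makes both tissues shine.

3. Verify every apparent absence. Through a 410 nm long-pass filter, measure emission at several spots of roughly one square millimetre. Divide each spectrum by its highest value, then compare its shape with those of definite muscle and cuticle from the marl.

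4. Score disarticulation. An articulated sternum, limbs and pleon without a carapace favour moulting, while a loosened carapace followed by separation of cephalothorax and pleon is typical of decay. Use carapace loss only where the sediment shows calm water and rapid covering, because it also affects exposed corpses.

5. Replace your status column, and add another for evidence. Specimens with muscle become carcasses. Well-exposed ones missing the expected muscle become moults, with greatest confidence where the carapace is selectively lost. All others become indeterminate.

Fit the curve to carcasses alone, then refit with the indeterminates included to see whether the peak depends on them. Do not apply a blanket correction to the original counts, since the evidence is too sparse to supply an error rate for lamination. You can check it in your species by seeing which groups your imaged specimens fall into.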